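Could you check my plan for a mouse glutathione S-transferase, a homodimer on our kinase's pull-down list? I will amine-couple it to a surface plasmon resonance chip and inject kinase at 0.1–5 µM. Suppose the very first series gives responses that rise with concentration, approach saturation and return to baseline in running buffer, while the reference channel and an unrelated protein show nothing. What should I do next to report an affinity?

Analyze it normally. Dimers call for extra work when they pull down but show no binding on the chip. That happens with commercial glutathione S-transferase, which binds truncated prostacyclin synthase only after a pH pulse halves the immobilized signal. Your kinase would already be binding on the first injections, so there would be no missing interaction to recover. Subtract the reference and buffer responses, plot the plateau response against concentration C, and fit R = Rmax × C/(KD + C). Report the fitted dissociation constant, KD.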